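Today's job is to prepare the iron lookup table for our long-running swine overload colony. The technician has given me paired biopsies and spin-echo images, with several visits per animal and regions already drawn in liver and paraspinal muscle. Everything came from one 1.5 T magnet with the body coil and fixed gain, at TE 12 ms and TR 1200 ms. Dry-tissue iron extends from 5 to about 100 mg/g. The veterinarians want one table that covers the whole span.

Ordinarily I would calibrate on liver divided by muscle. I remember that this can backfire on a stable scanner at short TR, mainly below about 34 mg/g, because the denominator brings in more variability than it cancels. Weak muscle signal from incomplete T1 recovery is a plausible, though untested, reason.

These images were taken at TR 1200 ms, however. With TE 12 ms, that is the timing at which the ratio works well over a wide iron range, so I will go ahead with it.

Calling the ratio Q, I will fit ln(iron) = a + b × Q, with a random effect for animal and residual variance that depends on Q. The table entries will be exp(a + b × Q). Then I will hold out one animal at a time and plot percentage differences from biopsy, bearing in mind that individual estimates may miss by as much as a quarter to a third. Any advantage over liver alone is probably slight, which my routine residual comparison can check. The table will be labeled for this scanner and protocol only.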